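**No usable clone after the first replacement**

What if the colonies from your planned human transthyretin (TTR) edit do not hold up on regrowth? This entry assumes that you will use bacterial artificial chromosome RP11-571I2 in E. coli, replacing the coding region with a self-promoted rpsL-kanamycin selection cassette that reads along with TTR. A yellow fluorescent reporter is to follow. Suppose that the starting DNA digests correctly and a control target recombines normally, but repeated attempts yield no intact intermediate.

The usual response is to pick more colonies, but that keeps sampling the same design. At TTR in RP11-571I2, a same-direction rpsL-kanamycin design fails where an opposing one produces stable clones, though the cause is uncertain.

Flip the cassette by swapping the primers' cassette-binding segments while leaving their homology arms unchanged. Screen both junctions with appropriately re-paired PCR primers. Retransform positives into streptomycin-resistant DH10 and regrow them. Once a clone shows the predicted pulsed-field digest and streptomycin sensitivity, exchange its cassette for the reporter, which must still read along with TTR.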